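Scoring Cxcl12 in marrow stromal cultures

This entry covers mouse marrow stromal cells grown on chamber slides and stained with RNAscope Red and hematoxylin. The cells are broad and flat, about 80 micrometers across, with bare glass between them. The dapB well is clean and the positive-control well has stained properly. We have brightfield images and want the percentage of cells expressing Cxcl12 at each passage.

These cells are widely spread and lie apart, so their dots appear against clear cytoplasm. Red signal needs a fluorescence check when packed, dark nuclei cover it, as in intact marrow. These cultures have no such crowding, so score them in brightfield.

1. Choose fields by a fixed pattern to avoid favoring red cells.
2. Set a dots-per-cell cutoff that fewer than 1% of dapB cells reach, to exclude background.
3. Divide the cells reaching it by all cells counted, so that passages with different cell numbers are comparable.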